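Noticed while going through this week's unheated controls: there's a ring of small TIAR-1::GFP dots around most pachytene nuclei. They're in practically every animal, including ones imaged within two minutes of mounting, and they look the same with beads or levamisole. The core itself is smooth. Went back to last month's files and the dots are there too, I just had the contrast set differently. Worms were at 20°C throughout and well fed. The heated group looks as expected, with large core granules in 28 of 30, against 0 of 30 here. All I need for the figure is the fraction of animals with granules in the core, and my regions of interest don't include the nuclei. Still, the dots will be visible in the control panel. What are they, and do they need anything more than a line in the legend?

They're almost certainly P granules, and a line in the legend is enough. P granules normally sit on the nuclear envelope of germ cells, and TIAR-1 is known to associate with them without stress. Their presence straight after mounting, with either method and in last month's files, fits that well. With 0 of 30 controls showing core granules against 28 of 30 heated animals, your comparison is sound.

You could write: "Perinuclear TIAR-1::GFP puncta, consistent with P granules, are present in unheated animals and were not scored. Animals were counted as positive only if granules were present in the gonad core."

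Show both panels with the same contrast settings, and outline the core so readers can see what you scored. You'd only need colocalisation with a marker such as PGL-1 if you wanted to make a claim about the dots themselves, so go ahead with the figure.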